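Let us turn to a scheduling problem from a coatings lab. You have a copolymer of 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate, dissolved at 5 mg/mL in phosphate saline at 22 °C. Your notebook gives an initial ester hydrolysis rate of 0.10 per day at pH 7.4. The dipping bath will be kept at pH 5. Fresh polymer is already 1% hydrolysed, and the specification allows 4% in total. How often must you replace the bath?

Many of you will divide the rate by 250, because that is how far hydroxide falls, and tell me eleven weeks. But these esters do not follow bulk hydroxide. Expect the early rate to fall only six- or sevenfold, and the later rate roughly twentyfold. Neighbouring amino groups may be responsible, although that is unproven.

So we need the initial rate at pH 5 itself, and our starting estimate is 0.016 per day. The budget is B = −ln(0.96) minus 0.010 for the existing loss, which leaves 0.031. Divide, and you get about two days.

Can you earn more time? Perhaps, because hydrolysis slows after roughly a day. Follow the released fraction x by NMR in the actual bath, at once, several times that day, and daily for at least a week, checking pH as you go. Plot −ln(1 − x) against time and fit slopes k1 and k2, meeting at t1. If your budget outlasts the first phase, the limit is t1 + (B − k1·t1)/k2. Use upper confidence bounds on both rates, and confirm by ageing another batch to expiry.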